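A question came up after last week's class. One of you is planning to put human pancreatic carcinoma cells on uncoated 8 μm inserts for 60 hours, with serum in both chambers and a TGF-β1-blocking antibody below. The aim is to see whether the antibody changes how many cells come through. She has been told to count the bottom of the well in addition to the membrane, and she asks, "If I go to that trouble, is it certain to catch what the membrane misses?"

It works for the cells that have settled on the floor, and it reveals effects that the membrane misses. It does leave out cells still floating, because those go with the medium.

Here is why she needs it. In assays lasting roughly one to three days with serum on both sides, human carcinoma cells pass through the membrane and fall into the lower well. Serum in the upper chamber raises the number on the floor. So does TGF-β1-blocking antibody in the lower chamber, and it can do so with no change in the underside count. Imagine her holding two equally purple membranes and concluding that the antibody does nothing, with the difference sitting in the plate she has just thrown away.

So let us go through the last day. She lifts out the inserts, swabs their tops, and fixes, stains and counts the undersides as usual. She keeps the lower plate and looks into the wells under the microscope. Then she removes the medium, fixes the floors with seventy percent ethanol and washes twice with PBS. She counts eight random fields in each well at one hundred times magnification. Control and antibody wells get the same handling, and she performs three independent experiments.

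Now, what would a higher floor count mean? Cells grip through focal adhesions connected to the cytoskeleton. When actin fibers, vimentin networks and those adhesions are disrupted, the grip weakens and more cells drop. But a treatment may also send more cells across, or help them survive and multiply once they land. Her count finds the cells whichever of these is responsible, although it cannot tell her which one it was.

My answer to her is to go to the trouble. She should count the floor from her very first run, and report it beside the underside count for both control and antibody.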